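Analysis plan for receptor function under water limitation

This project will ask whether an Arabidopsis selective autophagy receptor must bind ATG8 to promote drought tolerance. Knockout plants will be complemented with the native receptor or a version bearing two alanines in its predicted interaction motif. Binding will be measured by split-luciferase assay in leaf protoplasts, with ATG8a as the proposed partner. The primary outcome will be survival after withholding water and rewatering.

Construct selection will precede plant transformation, because survival cannot be interpreted if the mutant still binds other ATG8 isoforms. One family member can be a poor guide to the rest. When overexpressed in human cells, LMX1B with two core alanines shows reduced LC3B binding, but functions about normally and still binds four of the six human paralogs well. This pattern has not been established for plant receptors, so the following steps will check for it.

1. Build two variants. With the aromatic residue numbered 0, substitute alanine at 0 and +3 in the first, and remove −1 through +8 in the second. The deletion gives the broader binding loss in LMX1B and is a reasonable candidate here.

2. Cover the whole family. Arabidopsis has nine isoforms, ATG8a through ATG8i, and each will be paired with wild type and both variants. This step matters most, since any omitted isoform could retain binding undetected.

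3. Include controls on every plate. An unrelated protein fused to the luciferase fragment will define background, and the known ATG8 partner NBR1 will serve as the positive control.

4. Correct for expression. Subtract background, adjust for transfection efficiency, and immunoblot both fusion proteins so that low abundance is not scored as lost binding. Express each variant's signal as a fraction of wild type with the same isoform, and repeat with independent protoplast preparations.

5. Apply one acceptance rule. A variant is binding-deficient only when its signal is greatly reduced with every isoform that binds the native receptor.

6. Look for collateral effects by comparing receptor accumulation, localization and cargo binding. If these are normal, failure of an accepted deletion to restore tolerance will favor a role for ATG8 binding without proving it.

We will generate drought-test lines with the alanine variant if it meets the rule, and with the deletion if it alone does. Should both fall short, we will defer transformation and search the receptor for another binding site.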